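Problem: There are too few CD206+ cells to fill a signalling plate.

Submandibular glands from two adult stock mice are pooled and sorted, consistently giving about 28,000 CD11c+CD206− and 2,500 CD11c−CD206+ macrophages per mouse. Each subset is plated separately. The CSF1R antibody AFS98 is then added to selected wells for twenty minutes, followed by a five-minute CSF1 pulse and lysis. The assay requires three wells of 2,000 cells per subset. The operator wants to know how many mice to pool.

Pool four mice per run, using the ordinary calculation based on the rarer population.

A shortage in an AFS98 experiment needs extra thought when the animals were dosed before harvest. A few days of blockade can remove the two subsets to different degrees. CD11c+ cells fall markedly, whereas findings for CD206+ cells vary between labs, so anyone injecting the antibody should budget for losing both and check each in a pilot. In this assay, the cells first meet the antibody after they have been sorted and plated. It cannot have affected the yield, and no allowance for depletion is needed.

1. Work out the demand. Three wells of 2,000 cells require 6,000 cells of each subset. Two mice supply only about 5,000 CD206+ cells, which explains the shortage. These cells are normally a minority in adult glands.

2. Add your usual margin for handling losses and variation between animals. A safety factor of 1.5 raises the target to 9,000 cells.

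3. Divide the target by each yield per mouse and round up. For CD11c+ cells, 9,000 ÷ 28,000 rounds up to one mouse. For CD206+ cells, 9,000 ÷ 2,500 is 3.6, which rounds up to four.

4. Take the larger answer. Four mice should provide about 10,000 CD206+ cells and a large surplus of CD11c+ cells.

5. Keep the age of the donors, the digestion and the gates the same as before, because the yields you used depend on those conditions.

6. Prepare a separate pool for every biological replicate. Wells filled from one pool share the same donors, so three independent runs require twelve mice.

Count the cells before plating as you normally would, and then carry out the antibody incubation and CSF1 pulse unchanged.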